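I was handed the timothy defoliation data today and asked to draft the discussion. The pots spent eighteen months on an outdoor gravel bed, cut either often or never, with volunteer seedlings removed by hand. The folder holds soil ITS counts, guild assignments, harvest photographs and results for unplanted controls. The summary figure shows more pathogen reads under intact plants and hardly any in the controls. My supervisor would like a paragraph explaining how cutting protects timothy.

I cannot write that until I know these fungi attack timothy. The guild total pools pathogens of every plant, and eighteen months is ample time for moss to settle. Pulling seedlings would have left it there. The controls are tempting reassurance, but pots without a canopy may simply be too dry for another host.

I will start by ranking variants by their treatment difference in mean share, divided by the guild's difference. Next I will check the leaders' identifications and host records. Pyrenophora would be plausible on a grass, whereas Eocronartium would point to moss.

The comparison I most need is the effect size with and without the top variant and any specialists on other hosts, for both abundance and diversity. If plausible timothy pathogens carry the response, I can propose a mechanism, and I must not discard one just for being dominant. If everything rests on a moss parasite, my paragraph will only say that this fungus responded.

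Moss is just a suspicion with little direct support. I will compare its cover in the photographs with the reads and ask whether tissues were saved for separate sequencing.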